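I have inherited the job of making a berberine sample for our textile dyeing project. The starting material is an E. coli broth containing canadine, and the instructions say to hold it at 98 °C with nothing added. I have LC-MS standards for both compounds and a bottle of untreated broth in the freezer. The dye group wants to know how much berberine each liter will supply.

Ordinarily I would stop once the canadine was mostly gone, but that probably strands material in slowly oxidizing intermediates. In yeast broth, 36 hours can give roughly quadruple the four-hour product. That figure may not hold for E. coli, so I will heat replicate capped aliquots, measure berberine at 0, 4, 12, 24, 36 and 48 hours, and continue until it levels off within error. My yield will be final minus initial berberine, divided by initial canadine, all in moles. I cannot assume a value, since broths give anywhere from about a third to 80%.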